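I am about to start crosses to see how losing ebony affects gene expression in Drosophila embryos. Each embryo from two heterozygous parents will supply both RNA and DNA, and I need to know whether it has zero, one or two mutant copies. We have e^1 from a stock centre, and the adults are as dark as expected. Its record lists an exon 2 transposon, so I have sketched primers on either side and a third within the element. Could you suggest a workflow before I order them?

Settle the allele first, and switch to e^11 if any loss of ebony function will do. Dark colour does not confirm the annotated lesion, and e^1 homozygotes can yield a wild-type-sized product across that site. Your flanking pair would then miss every carrier. Even if the third primer amplified a junction, homozygotes would retain the normal band and resemble heterozygotes.

1. Test the stock you have. Other laboratories' results are mixed, so amplify across the site in dark e^1 adults beside wild-type controls. A normal-sized band rules out your design, although it does not exclude an insertion elsewhere.
2. Obtain e^11, whose deletion of roughly 500 bp is visible by ordinary PCR. Compare overlapping amplicons across the gene in homozygous and wild-type adults, then sequence the shortened one.
3. Put primers beyond both breakpoints. If wild type gives 1,000 bp, homozygous mutants will give about 500 bp and heterozygotes will give both.
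4. Outcross to your control background for about six generations, following the deletion by PCR.
5. Try the assay on single embryos known to be heterozygous, using your actual extraction. The short product can dominate, so adjust conditions until both bands appear reliably.
6. Set up the intercross, include known genotypes in each run, and check that the calls approach 1:2:1.
7. If you need proof that the gene product is lost, do a western blot on adults. Expect no detectable Ebony. Its mRNA can be elevated in e^11, so abundant transcript is no reason to discard the stock or change a genotype call.
8. Confirm key findings independently, for example by RNAi, because the two alleles need not behave identically.

If e^1 is essential and fails the first test, sequence both parental stocks to find a tightly linked polymorphism. Validate that marker on known genotypes before using it on embryos.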